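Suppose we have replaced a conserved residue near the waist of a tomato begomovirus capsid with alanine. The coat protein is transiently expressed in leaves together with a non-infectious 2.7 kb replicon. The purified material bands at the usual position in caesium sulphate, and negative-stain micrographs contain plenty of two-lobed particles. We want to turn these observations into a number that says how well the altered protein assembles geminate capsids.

Start with what the protein can build. It can close one isometric shell, giving a single. It can fuse two shells, each missing a pentamer, into a 110-subunit geminate. With full-length DNA it can also form a "double", two distinct shells probably tethered by shared DNA. Call their counts I, G and D.

The paired fraction is (G + D)/(G + D + I). Doubles need no geminate interface, so this fraction can stay high even when G is zero. Banding cannot resolve the matter, because buoyant density mainly follows the protein-to-DNA ratio, which is similar for both kinds of pair. We must therefore measure G directly.

1. Fusion leaves a straight dividing line across the particle's full width, so count only such pairs as G. Two rounded outlines without that line count as D. Fix the criteria on wild-type images, score blind, and record singles and ambiguous particles separately.

2. Separately expressed wild type also makes doubles and singles, so run it in the same system at each DNA length, with replicons expressing no coat protein. Handle samples identically, since doubles seem to separate easily.

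3. Remove D from the numerator to obtain G/(G + D + I). Also report G/(G + D), the share of pairs that are fused.

4. If no geminates appear among n particles, solving (1 − p)^n = 0.05 gives a 95% upper limit of about 3/n.

5. If junctions are unclear, compare two-dimensional class averages with a known geminate structure. Pairs tend to lie flat in stain, so three-dimensional confirmation may require cryo-EM.

6. Half-length DNA fits one shell, providing a cross-check. Obtaining only singles suggests a defect if wild type makes geminates.

Geminates at wild-type frequency mean that the substitution is tolerated. Only doubles and singles, beside a control with geminates, mean that shells form but the interface fails. The mutant evidence is limited and this scoring is unvalidated, so check your assignments against class averages.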